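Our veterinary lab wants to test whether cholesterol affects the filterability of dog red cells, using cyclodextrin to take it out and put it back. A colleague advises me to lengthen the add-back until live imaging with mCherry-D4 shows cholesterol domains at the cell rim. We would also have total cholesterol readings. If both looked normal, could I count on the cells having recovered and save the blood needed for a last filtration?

No, keep that filtration. Imaging can tell you whether domains have returned, but restored domains have not been shown to predict normal passage. Longer add-back is likewise just a first thing to try.

Your colleague's concern is sound, though. In human red cells, where the effect is known, add-back can normalize cholesterol while rim domains stay missing and filterability stays poor. For dog cells, let function decide.

Divide fresh blood into untreated, depleted and repleted samples, plus one given a cyclodextrin–cholesterol mixture that leaves content where it started. Filter and assay all four. For imaging, start from the human procedure: label in suspension with 0.55 µM mCherry-D4 for 25 minutes at 20 °C, wash, and allow four minutes to attach and four to spread on poly-L-lysine. Tally rim and central domains separately. If blood runs short, cut the imaging first.

Should the mixture sample filter badly, troubleshoot reagent and handling. Otherwise, call the cells recovered if content and filterability both reach untreated levels, and if only content does, report that and vary the add-back.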